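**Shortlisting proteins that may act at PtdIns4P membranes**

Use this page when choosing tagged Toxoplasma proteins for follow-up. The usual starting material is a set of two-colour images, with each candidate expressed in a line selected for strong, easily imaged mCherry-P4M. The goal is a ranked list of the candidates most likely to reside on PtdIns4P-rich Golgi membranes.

Most people would begin by ranking candidates on their overlap with the bright apical spot. That can reward the wrong proteins, because abundant P4M gathers dense granule cargo into a cluster of undersized vesicles that resembles the Golgi. Validate the reference channel first.

1. Stain GRA3 in the reporter line and its probe-free parent. This comparison matters most, since growth and egress can stay normal while granules are disturbed.
2. Classify the cargo as dispersed, clustered or absent in 50 or more vacuoles per line in each of three replicates. Clusters are rare without a probe, so an excess implicates the reporter.
3. Change to GOLPH3, which binds far more weakly, or to dim P4M. Accept only brightness bins with parental GRA3 staining, because very high GOLPH3 expression occasionally causes clusters too.
4. Add TgSORTLR staining, because apical position alone cannot identify the trans-Golgi.
5. Recalculate the ranking in accepted cells at matched division stages, because P4M relocates as division begins. Mark candidates seen only in the cluster as unresolved, since nobody has established that it represents a normal intermediate.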